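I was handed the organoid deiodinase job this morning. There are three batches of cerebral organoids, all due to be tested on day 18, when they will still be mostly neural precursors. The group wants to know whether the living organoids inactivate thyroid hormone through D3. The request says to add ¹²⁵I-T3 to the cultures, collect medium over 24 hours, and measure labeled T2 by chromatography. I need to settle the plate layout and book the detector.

My first thought is whether the product will reach the medium. With organoids this young, I would distrust a D2 assay that relied on feeding T4 and finding T3 outside. That can come up empty despite active enzyme, perhaps because precursors hold on to T3, and I would need sonicates. But this request starts from T3 and follows T2. Young organoids do release that product, so I can collect medium as asked.

I will set up several wells per batch, with matching organoid-free wells to show how much the tracer breaks down unaided. Every well gets the same volume and T3 concentration. Sampling at the start and at several later times will let me find the stretch where T2 rises linearly. I will identify the peak against a standard, subtract the blanks, correct for the volume withdrawn, and normalize to time and to protein measured at the end. Wells will be averaged to give one value per batch.

The tracer has to enter the cells before D3 can act, so my numbers will reflect uptake as well as enzyme activity. That suits a question about living tissue, and I will say so in the report.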